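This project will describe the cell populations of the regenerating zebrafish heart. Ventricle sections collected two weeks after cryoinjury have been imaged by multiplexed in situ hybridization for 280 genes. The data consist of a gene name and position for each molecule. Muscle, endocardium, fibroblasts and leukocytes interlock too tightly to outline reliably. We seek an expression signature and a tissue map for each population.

We will pool transcripts into square bins and separate populations by independent component analysis. Bin width will be selected by the number of genes supporting each component. Matching it to cell diameter risks counts so sparse that single genes emerge as sources, whereas mixtures in larger bins can be unmixed.

Candidate widths will be 10, 20, 30, 40, 60 and 90 µm, excluding bins with under five transcripts. After sctransform normalization of all genes, FastICA will extract 100 components. Each will be signed so that its most extreme weight is positive and kept if its kurtosis exceeds 3. Contributors are defined as genes whose loadings, standardized within the component, reach |z| ≥ 3.

We will graph the proportions of components with one contributor and with three or fewer against width. The selected width must lie well clear of the upturn at small sizes while resolving the wound margin. We anticipate about 40 µm, although that value is not established for heart. Before accepting it, we will verify that dispersed leukocytes form a component with several consistent markers.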